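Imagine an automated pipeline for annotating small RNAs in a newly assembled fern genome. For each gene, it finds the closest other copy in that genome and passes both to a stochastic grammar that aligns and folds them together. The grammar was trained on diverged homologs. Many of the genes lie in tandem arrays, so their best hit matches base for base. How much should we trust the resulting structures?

Trust them less than folds made from one sequence. The grammar has apparently learned that conserved bases tend to pair, and perfect repeats are conserved throughout, so it can draw too many pairs. Sensitivity stays put, while positive predictive value, the fraction of drawn pairs that are real, may slip by up to about ten points. Have the pipeline choose partners around 55–80% identical, or else use the single-sequence grammar. Because the evidence comes from just one model, test yours by folding known structures singly and doubled, then comparing both measures.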